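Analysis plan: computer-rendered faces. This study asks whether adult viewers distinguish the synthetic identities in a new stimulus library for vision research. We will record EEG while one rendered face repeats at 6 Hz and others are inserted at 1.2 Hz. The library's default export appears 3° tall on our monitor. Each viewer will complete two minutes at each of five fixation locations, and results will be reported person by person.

Images will be re-exported to span at least 6.7°, or about 7 cm at 60 cm, since detection improves little beyond that. The default would make good renderings look indistinguishable: even with photographs, roughly six in seven adults would miss significance somewhere under this schedule. Such compact images also offer no evident freedom from fixation effects.

Any shortened session will keep the larger size and place the cross just below the nasion, a provisional compromise. Because synthetic faces may behave differently, we will first check individual detection in a pilot that includes photographs.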